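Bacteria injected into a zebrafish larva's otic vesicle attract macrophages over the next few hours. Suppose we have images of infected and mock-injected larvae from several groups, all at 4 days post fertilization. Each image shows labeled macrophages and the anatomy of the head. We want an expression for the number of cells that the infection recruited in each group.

The usual interior count works at 3 days but misses responders at 4 days, when entry is reduced. Each recruit joins either the interior count, I, or the surrounding count, S. Their sum therefore captures it whether or not it enters. Mock injections estimate the resident and wound-attracted cells in both places, giving:

Net recruitment = mean(I + S) in infected larvae − mean(I + S) in mocks.

Count S out to a fixed distance where infected and mock wild-type densities meet. The premise comes from qualitative *M. marinum* imaging, so film some larvae to confirm where cells gather.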